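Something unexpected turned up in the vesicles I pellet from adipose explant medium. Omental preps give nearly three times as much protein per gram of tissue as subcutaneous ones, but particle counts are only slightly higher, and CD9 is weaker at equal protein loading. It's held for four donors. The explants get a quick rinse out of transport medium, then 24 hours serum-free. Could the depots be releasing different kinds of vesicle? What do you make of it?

My best bet is that your omental pellets contain more non-vesicular protein. Nearly three times the protein with little change in particles would dilute CD9 at equal protein loading, even if the vesicles were identical. Four donors make the difference credible, but contamination can be depot-specific too.

The likeliest source is trapped plasma, since omental fat is generally more vascular and a quick rinse leaves plenty of albumin and immunoglobulin behind. Any serum or BSA in the transport medium adds to that. Next come secreted matrix proteins and material from damaged cells. Different vesicles are possible, given the mesothelial and immune cells in omentum, but these data don't yet show that.

The quickest test is to rerun your existing preps loaded by equal tissue weight, with a total protein stain, then probe for CD9, CD63 or CD81, syntenin or TSG101, and albumin. Similar vesicle markers with extra omental albumin would point to carryover. If albumin doesn't explain it, check fibronectin for matrix and calnexin for cell debris, along with LDH in fresh medium for damage.

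For the next donor, match fragment sizes and handling times, trim vessels and cauterized edges, and wash three times in plenty of warm PBS. Preincubate for one to two hours, then change the medium before starting the collection. If LDH is high, try collecting for only six to eight hours. Clear the medium at 2,000 g and 10,000 g, avoiding the floating fat, then pellet half as usual and concentrate the rest for size exclusion chromatography. Without a column, wash the pellet in PBS and spin again, accepting some loss.

If the excess protein moves into the late, soluble fractions and protein per particle converges, it was co-isolated material. If the vesicle fractions still differ in CD9 relative to other markers, you have a good case for proteomics. Check ApoB and perilipin 1 first, because lipoproteins and lipid droplets also count as particles.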